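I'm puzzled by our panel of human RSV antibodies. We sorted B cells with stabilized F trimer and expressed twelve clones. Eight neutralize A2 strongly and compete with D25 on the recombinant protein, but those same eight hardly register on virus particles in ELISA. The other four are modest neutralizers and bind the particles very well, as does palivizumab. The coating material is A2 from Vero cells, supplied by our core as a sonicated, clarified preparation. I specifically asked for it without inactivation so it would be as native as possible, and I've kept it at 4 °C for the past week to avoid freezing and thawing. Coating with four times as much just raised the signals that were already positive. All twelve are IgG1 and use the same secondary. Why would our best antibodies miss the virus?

Most likely your virus preparation has lost its prefusion F. Competition with D25 suggests that the eight recognize site Ø or a neighboring prefusion-specific epitope. Native F refolds spontaneously and irreversibly, so skipping inactivation does not preserve it. Sonicated Vero-grown A2 can start with little prefusion F, and about three days at 4 °C can remove nearly all of it. Adsorption to plastic may add to the loss. Palivizumab binds both forms, as your other four probably do, so more coating simply adds more of what they already see. Neutralization only requires binding to the infectious particles, which may carry a small fraction of the total F.

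The quickest check is to run D25 and palivizumab on your current coating, with stabilized trimer as a positive control. If D25 binds the trimer but misses the virus, the antigen is the problem. To find where the loss occurs, compare old and fresh virus, each directly coated and antibody-captured:

- If fresh virus works in both formats, storage or preparation is responsible. Ask for virus scraped at around 60 hours and clarified cold at low speed, without sonication. Use it that day, avoiding overnight coating. Single-use aliquots snap-frozen in about 25% sucrose and stored at −80 °C are a fallback, but recheck D25 binding after thawing.
- If capture restores binding, coating is responsible. Capture with a mouse anti-G antibody at about 2 µg/mL and use an anti-human secondary adsorbed against mouse IgG. Vero-grown virus has largely truncated G, so HEp-2-grown virus is better for this.
- If D25 binds well but your eight do not, consider a strain difference or an epitope favored by the engineered trimer. This is much less likely given their A2 neutralization.

For antigen that keeps, fix a fresh harvest in about 0.05% actual formaldehyde for 12 to 24 hours at room temperature, dialyze into 550 mM NaCl and store at −80 °C. Too little allows decay and too much destroys binding, and your window may differ, so test a series with both control antibodies. Fixation cannot rescue your current stock.

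Run the assay in neutral PBS with BSA, avoid Tween and carbonate coating buffer, never let the wells dry, and handle the plates as infectious unless inactivation is verified.

If the ELISA stays troublesome, stain unfixed A2-infected cells at about 24 hours for flow cytometry, with uninfected controls. That shows binding to native membrane F directly. I would keep all eight clones.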